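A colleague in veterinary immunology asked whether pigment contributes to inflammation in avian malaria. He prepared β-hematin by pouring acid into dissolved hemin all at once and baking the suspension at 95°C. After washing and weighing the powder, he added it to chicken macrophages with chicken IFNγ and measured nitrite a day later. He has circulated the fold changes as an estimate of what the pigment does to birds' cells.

The single pour of acid, followed by high heat, points to clumps of nanocrystals. In a mouse line, these roughly triple IFNγ-driven nitric oxide, while the same mass of parasite-sized synthetic crystals doubles it. Chicken cells may differ.

He should make a reference batch, dripping acid in with stirring and annealing at 70°C, check its size by scanning electron microscopy, and retest both powders beside natural avian pigment at equal heme. Until then, his estimate could be high or low, since there is modest evidence that natural pigment can surpass acid-precipitated preparations of unmeasured size.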